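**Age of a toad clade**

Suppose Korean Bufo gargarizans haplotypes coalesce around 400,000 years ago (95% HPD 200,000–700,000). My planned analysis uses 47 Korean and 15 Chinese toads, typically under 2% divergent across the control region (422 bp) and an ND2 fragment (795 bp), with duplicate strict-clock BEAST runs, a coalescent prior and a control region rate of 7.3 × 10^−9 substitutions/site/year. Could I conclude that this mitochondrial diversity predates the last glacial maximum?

Let's start with how wrong the date would have to be. The last glacial maximum was roughly 20,000 to 26,000 years ago, so we need an error of about eightfold to bring our lower bound down to it, and fifteen- to twentyfold for our central estimate.

Could the strict clock do that? Lineages can evolve at different rates, but we are comparing closely related toads, under 2% divergent, with similar physiology and generation times. We expect modest rate differences, and much of the unevenness among branches will be chance variation in a few substitutions, which the model already allows for. A relaxed clock might widen our interval, but is very unlikely to shift it eightfold.

The calibration matters more, because our dates scale inversely with the rate, and duplicate runs only check convergence. Rates over short timescales can exceed long-term rates, partly because mildly harmful variants have not yet been purged. If we triple ours, we get roughly 130,000 years, with a lower bound near 67,000. To bring the central estimate to the glacial maximum, we need roughly 11–15% per site per million years along each lineage, which would be extreme for a toad.

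So yes, we can conclude that the deepest Korean mitochondrial divergences predate the last glacial maximum, while treating 400,000 years as dependent on the calibration. Individual haplotypes may be younger, and we have dated their common ancestor, which does not by itself tell us when toads reached Korea.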